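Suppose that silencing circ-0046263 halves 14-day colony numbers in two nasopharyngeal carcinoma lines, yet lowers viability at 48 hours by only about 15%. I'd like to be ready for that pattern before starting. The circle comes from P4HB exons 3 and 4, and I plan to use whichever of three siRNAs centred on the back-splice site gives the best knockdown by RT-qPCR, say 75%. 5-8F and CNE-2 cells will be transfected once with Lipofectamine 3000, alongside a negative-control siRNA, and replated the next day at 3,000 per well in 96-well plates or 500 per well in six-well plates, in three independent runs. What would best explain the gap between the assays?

A 48-hour viability reading covers only about two doublings, whereas a countable colony requires an isolated cell to survive and divide roughly six times or more. Could a single transfection fade too soon to affect a 14-day assay? Knockdown usually lasts around four to seven days, which covers colony founding, and clones lost then do not return. A 15% deficit every two days also compounds to roughly 40% fewer cells by day six, leaving slower clones below the counting threshold. Sparse plating adds survival stress that denser wells cushion. The best explanation is a modest growth or survival defect, magnified by repeated divisions and the demands of founding a colony alone.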